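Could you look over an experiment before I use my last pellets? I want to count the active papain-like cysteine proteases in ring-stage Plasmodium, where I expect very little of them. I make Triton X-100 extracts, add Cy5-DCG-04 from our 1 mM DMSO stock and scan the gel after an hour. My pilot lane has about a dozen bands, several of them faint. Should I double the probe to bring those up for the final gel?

Keep the dose low and hydrolyse the probe first. Standard Cy5-DCG-04 is an ethyl ester, and in extracts with scarce proteases, most of its bands can be nonspecific. Doubling it may just brighten that background. Esterases release the free acid in living cells, but your extract may do this poorly.

1. Just before use, mix 1 µl of stock, 8 µl of water and 1 µl of 100 mM NaOH. Leave this for one hour at room temperature in the dark. Longer treatment can damage the epoxide and dye.
2. Buffer the extract with 50 mM sodium acetate, pH 5.5, and 2 mM DTT. Preincubate a control with 10 µM E-64 for 30 minutes.
3. Add 0.5 µl of hydrolysed probe per 50 µl reaction, giving 1 µM, and label for one hour at room temperature in the dark.
4. Heat in reducing SDS sample buffer, run the gel and scan it.

Evidence for the improvement is only qualitative, so run ester and acid side by side at equal protein loads, each with and without E-64. Count only the bands that E-64 competes away.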